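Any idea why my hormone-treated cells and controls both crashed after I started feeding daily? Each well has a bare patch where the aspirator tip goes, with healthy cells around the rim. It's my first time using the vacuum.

You're almost certainly sucking the cells off with the aspirator. A bare patch where the tip goes, with healthy cells around it in both groups, is typical of mechanical damage, and daily feeding repeats it. It's a very common first experience with the vacuum and says nothing bad about your hormone.

Tilt the plate toward you and touch the tip to the side wall, following the liquid down and stopping short of the bottom. Leave just a film of medium behind. Turn the suction down as far as it will usefully go, and fit a sterile, unfiltered 200 µL tip over the aspirating pipette to soften the flow. Add warm medium slowly down the wall, because a jet aimed at the bottom can strip a similar patch. Empty only a few wells at a time, since exposed cells dry quickly in the hood airflow.

You may not need to feed daily, either. Every two to three days is enough for most hormone growth experiments. If your protocol needs daily dosing, or the cells attach loosely, exchange half the medium with a hand pipette, using fresh medium at the normal final hormone concentration. If you're testing estradiol on breast cancer cells in ordinary serum, though, keep the complete daily changes and do them gently by hand, because the cells secrete factors that can build up and blunt the response. Expect somewhat slower control growth on that schedule, even without cell loss. Treat the controls identically with vehicle, and allow 24 to 48 hours after seeding before the first change.

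To check your technique, take a spare plate and look at the same wells before aspiration, after aspiration and after refilling. A hole that appears after aspiration implicates the tip, while one that appears after refilling implicates the stream of medium. Cells that stay put but die later suggest drying. If they lift even with gentle hand pipetting, coat the wells with poly-D-lysine or collagen.

I'd reseed this experiment, because uneven cell loss will swamp any hormone effect. Keep the damaged plate for practice, and aspirate from the same position on the wall each time so that any small loss stays at one edge.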